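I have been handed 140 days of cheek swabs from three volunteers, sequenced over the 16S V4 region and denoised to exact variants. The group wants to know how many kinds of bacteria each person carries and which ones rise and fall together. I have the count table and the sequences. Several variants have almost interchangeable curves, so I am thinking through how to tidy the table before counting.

I should let whole genomes decide which variants to combine, and use the curves only for a shortlist. Testing for a constant ratio would be quicker, but two interdependent species can track within counting noise. Copies from one chromosome can also wander in ratio when coexisting strains carry them in different proportions.

So I will list pairs that correlate within each volunteer in both counts and proportions, classify them against an oral reference, and calculate their identity. Then comes the decisive job, which is to BLAST both against genomes of their assigned taxa and close relatives, keeping the best full-length hits.

If a tight pair matches exactly at separate loci in one genome, I merge it, then check that the read ratio fits the copy ratio and that neither is ever abundant alone. If each fits its own taxon and misses the other's genomes by far more than the usual 1% or less between copies, I keep both. Close pairs never found together get counted both ways, since drafts often collapse copies.

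This procedure's error rate is unknown, so any critical merge needs sequenced isolates from our volunteers.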